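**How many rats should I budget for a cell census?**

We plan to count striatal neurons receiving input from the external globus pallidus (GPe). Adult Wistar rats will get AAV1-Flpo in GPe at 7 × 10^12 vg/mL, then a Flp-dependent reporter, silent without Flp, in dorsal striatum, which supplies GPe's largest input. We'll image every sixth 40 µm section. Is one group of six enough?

**Best answer**

Reporter leak is the usual worry, but yours stays off without Flp.

What affects your order is that the label has two ways to reach the cells you count. Whenever two routes end in an identical signal, replication can't separate them. Nor can you award the signal to the larger route, since the smaller may deliver more efficiently.

AAV1 can cross synapses from GPe axons or travel backward along striatal axons. Ignore the second route and you may overcount recipients. Assume it dominates and you may discard a sound census. In fact, at your titer in rat GPe, labeling appears to be mainly of recipients, despite the massive reverse projection. Nobody knows why, and other labs' results are mixed, so budget for checking it.

Add two groups, with perhaps three rats each. In one, inject 5% FluoroGold at the same GPe site at least four days before perfusion. In the other, label GPe axons and confirm that their boutons contain VGAT. These boutons are about five times denser in the striatal matrix than in striosomes, whereas neurons projecting to GPe are equally dense in both.

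Outline striosomes with mu-opioid receptor staining and pair each with an equal area of adjacent matrix, within the reporter's spread. Calculate matrix/(matrix + striosome) per rat. A viral fraction near FluoroGold's suggests retrograde labeling. If it shifts strongly toward the bouton pattern, report your census as one of putative GPe recipients.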